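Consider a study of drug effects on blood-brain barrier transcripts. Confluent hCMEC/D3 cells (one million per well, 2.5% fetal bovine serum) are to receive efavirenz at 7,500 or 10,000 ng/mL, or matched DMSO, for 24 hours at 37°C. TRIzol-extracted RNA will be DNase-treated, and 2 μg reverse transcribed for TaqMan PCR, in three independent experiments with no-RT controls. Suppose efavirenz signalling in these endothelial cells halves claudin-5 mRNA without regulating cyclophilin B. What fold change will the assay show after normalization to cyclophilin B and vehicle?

The assay should show a fold change of about 0.5 at each dose that halves the transcript. With near-perfect amplification efficiency, half as much claudin-5 template takes one extra cycle to reach threshold. Cyclophilin B is unchanged, so ΔΔCt relative to vehicle is +1, and 2 raised to the power of −1 is 0.5.

The doses correspond to roughly 24 and 32 μM, and low serum leaves more efavirenz unbound than plasma would, so some cell stress or loss is possible. For that to distort the ratio, it would have to affect the two transcripts differently, beyond the halving already specified. Simply losing cells lowers the yield of both together. Reverse transcribing the same 2 μg of RNA from each sample and normalizing to a stable reference corrects for that loss. Matched DMSO accounts for the solvent, while DNase treatment and no-RT controls cover genomic DNA. The three experiments should therefore scatter around a 50% reduction in claudin-5 mRNA.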